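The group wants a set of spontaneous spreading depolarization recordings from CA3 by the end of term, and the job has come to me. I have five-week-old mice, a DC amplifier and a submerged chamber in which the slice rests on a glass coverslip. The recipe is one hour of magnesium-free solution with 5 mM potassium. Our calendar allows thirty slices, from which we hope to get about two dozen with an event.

Mice are the right choice, since submerged rat slices would give me mainly seizure-like events. The coverslip is the trouble, because solution reaches only the upper face. That way, I should expect spreading depolarization in about a fifth of slices, or six of my thirty. Flow on both faces should raise that to about four fifths.

I will therefore fit a mesh chamber with flow above and below, at 5–7 mL/min and 32°C. Better oxygenation is the likely but unproven reason it helps. The rates are provisional, so I will check them during my first week.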